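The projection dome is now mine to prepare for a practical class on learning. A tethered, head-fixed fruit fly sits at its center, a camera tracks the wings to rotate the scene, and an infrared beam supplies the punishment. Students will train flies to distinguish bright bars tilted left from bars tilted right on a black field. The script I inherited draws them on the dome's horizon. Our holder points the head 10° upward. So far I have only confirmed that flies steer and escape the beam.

What matters is where the bars land on the eye. Frontal retinal elevation is roughly display elevation minus upward head pitch, which gives me 0° − 10° = −10°. On a black field, that risks a class full of flies that see the patterns, escape the beam and remember almost nothing.

I will adjust the holder first and check that each head is level through a scaled eyepiece, with the holder angled as it is in the dome. Just adding 10° in software would correct the front while leaving the side images too high. Then I will project the bar centers at +20°, measuring from the fly's position because the optics may distort the image.

For orientation, the advantage of +20° is only a trend, so I must check it here. Different flies will each get one elevation between −20° and +30°, in 10° increments. Their score will be safe time minus punished time, divided by total time, with the beam off. After a Kruskal-Wallis comparison, I will retest the best setting on untrained flies before writing the handout.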